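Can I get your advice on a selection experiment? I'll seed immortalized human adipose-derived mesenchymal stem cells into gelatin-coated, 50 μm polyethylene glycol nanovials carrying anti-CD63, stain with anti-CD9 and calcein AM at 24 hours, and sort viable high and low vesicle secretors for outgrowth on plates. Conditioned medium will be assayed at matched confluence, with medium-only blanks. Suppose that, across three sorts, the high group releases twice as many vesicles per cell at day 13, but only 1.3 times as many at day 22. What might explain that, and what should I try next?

I first want to know whether anything in the selection could create a difference that then wears off. Anti-CD63 and anti-CD9 can bind cells as well as vesicles, so some signal could reflect surface antigen, and binding could briefly alter trafficking. Calcein loading and sorting add short-lived stress. But both groups receive these treatments, and retained antibody and dye should be greatly diluted by day 13. Imperfect staining would mainly weaken the sort, whereas a twofold difference in independently assayed medium suggests that it worked.

Then I wonder about the gelatin and polyethylene glycol. Adhesion, stiffness and confinement can influence mesenchymal cell fate, so the nanovials might reduce multipotency. To explain this pattern, though, about a day in the same material would have to affect the groups differently and outweigh weeks on plastic. I think that is unlikely, and a differentiation assay matters mainly if the eventual application requires it.

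Finally, plates and growth medium allow selection as well as expansion. If lower secretors within the high group divide faster, they could erode its advantage. Even a growth difference of roughly 0.2 doublings per day shifts their relative abundance about 3.5-fold over nine days, so this is plausible. Matched confluence and blanks already make crowding and medium particles poor explanations.

My likeliest reading is that you enriched a real, partly heritable secretion state that relaxes towards the population average, possibly helped by unequal growth. I would next follow high, low and mock-sorted cells by both days and population doublings, to see which group moves. I would also re-sort the high group around day 22 and grow single-cell clones. Repeated enrichment and decay, including within clones, would support reversible switching, while stable high clones would favour overgrowth in the mixed cultures. For production meanwhile, I would harvest near day 13 or re-sort periodically.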